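How can you tell "nothing happens" from "nothing has happened yet"?

Ceramic bone scaffolds may all spare red blood cells during a standard one-hour test. By the next day, possibly through changes they cause in the liquid, some have ruptured many cells and others very few.

Morpholinos, which alter how RNA is spliced, act within days in flat cultures. In lab-grown retina their effect can grow for weeks, possibly helped by their persistence, so prompt testing undersells them.

In both, observation ends before the process does.

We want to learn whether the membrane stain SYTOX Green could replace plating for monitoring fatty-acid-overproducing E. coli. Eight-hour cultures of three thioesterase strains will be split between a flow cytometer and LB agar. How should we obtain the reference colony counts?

The reference itself develops over time, so cutting it short would omit the slow responders.

| System | Schedule borrowed from | Missed |
|---|---|---|
| Scaffolds | Routine blood tests | Later rupture |
| Retina | Flat cultures | Later splicing changes |
| Producers | Healthy bacteria | Later colonies |

An overnight reference would understate survival, exaggerating any overestimate by the stain.

Product-stressed cells can yield fresh colonies for about five days, probably because recovery from injury varies. Related strains lag differently, and the slower may be far more viable. After one night at 37°C, keep plates at room temperature without letting them dry. Tally daily for at least five days, until each strain's total is unchanged for two. Judge the stain against those totals, allowing that intact cells may still be unculturable.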